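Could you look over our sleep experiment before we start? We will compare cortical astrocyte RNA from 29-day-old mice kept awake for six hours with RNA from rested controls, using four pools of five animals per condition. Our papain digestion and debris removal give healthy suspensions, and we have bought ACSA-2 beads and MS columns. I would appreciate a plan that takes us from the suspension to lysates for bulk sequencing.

Most people would go straight to ACSA-2 beads, but at this age that can leave you sequencing a mixture in which every third cell is O4-positive oligodendroglia. Pull those cells out beforehand, and astrocytes should rise from roughly 60% to the mid-eighties.

1. Remove red cells, keep everything cold, and block Fc receptors for 10 minutes.
2. Give the cells 15 minutes with anti-O4 beads at the kit dose, then wash and resuspend in 500 µL.
3. Pass them through a rinsed column on the magnet. **Collect the unbound cells and three 500 µL washes before any ACSA-2 labelling.**
4. Pellet, incubate for 15 minutes with 10 µL ACSA-2 beads in 100 µL total, wash, and purify on two successive new columns.
5. Set some cells aside for ACSA-2, O4 and viability staining, and lyse the others.

My percentages are tentative, so rehearse on one suspension with and without depletion, comparing recovery and purity. Aim for no more than about 5–10% O4-positive cells in both conditions, since uneven carry-over could resemble a sleep effect. Verify myelin or microglial hits by in situ hybridization.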